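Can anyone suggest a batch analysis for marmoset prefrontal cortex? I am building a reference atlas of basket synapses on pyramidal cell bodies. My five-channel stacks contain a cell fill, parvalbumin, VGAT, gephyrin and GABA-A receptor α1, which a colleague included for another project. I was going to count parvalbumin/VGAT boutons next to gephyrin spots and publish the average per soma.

Pairing boutons with gephyrin is standard, but it undercounts synapses and favours large ones. In mouse neocortex, roughly a fifth to a third of somatic inhibitory synapses lack detectable gephyrin.

Use your α1 channel. With gephyrin hidden, find all touching parvalbumin/VGAT boutons and accept those with α1 between bouton and soma, setting distances against shifted-channel controls. Score gephyrin afterwards, and report appositions, confirmed synapses and the gephyrin-positive fraction separately.

Results vary between laboratories, and marmosets need their own calibration, so check some negative contacts by serial electron microscopy.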